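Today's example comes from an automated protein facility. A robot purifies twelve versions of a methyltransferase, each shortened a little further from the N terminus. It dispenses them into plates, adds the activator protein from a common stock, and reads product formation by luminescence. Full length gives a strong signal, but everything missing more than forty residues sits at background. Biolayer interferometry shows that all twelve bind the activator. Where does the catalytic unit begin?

You may want to say near residue forty. But consider what else an activator can do. It can act as a chaperone, shielding a patch that otherwise makes the enzyme aggregate. Whole enzyme may recover from being made without it, whereas a shortened one may stay inactive and yet still bind. Your controls would look perfect, and your boundary would be wrong.

The step that matters most is to make every shortened enzyme in the same cell as its activator. Use a dual-expression vector or compatible plasmids, and include full length. We are trimming the N terminus, so tag the C terminus.

Next, capture through that tag, gel filter, and throw away aggregates. Should several stoichiometries appear, resolve them by ion exchange and, if you can, weigh them by light scattering. Quantify both chains against gel standards. Load equal enzyme into the wells and titrate in activator until the rate stops climbing, because weak complexes fall apart on dilution.

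On the same plate, run each separately purified enzyme with and without saturating activator. Add activator alone and a co-expressed catalytically dead mutant to expose contaminating activity. Divide each initial rate per enzyme by that of full length made the same way, and collect substrate curves for whatever is active.

Now read the pairs. If both preparations work, the segment is dispensable in vitro. If only the co-expressed one works, the segment is unnecessary for catalysis and probably assists assembly or recovery. If neither works despite a soluble, unaggregated complex, it is probably required. If no activator co-purifies, suspect binding or folding.

This rests on little evidence, rescue may be partial, and chaperoning is an inference. Test it by slowly heating enzyme with zero to two equivalents of activator while following scattering. The activator should delay aggregation, and an unrelated protein should not. Finally, remember that cells may need what your plate does not.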